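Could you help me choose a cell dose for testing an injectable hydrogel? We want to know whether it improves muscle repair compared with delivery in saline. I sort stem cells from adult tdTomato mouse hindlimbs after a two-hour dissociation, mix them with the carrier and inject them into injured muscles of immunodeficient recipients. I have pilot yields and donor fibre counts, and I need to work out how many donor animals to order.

Settle the isolation before calculating the order. Enzymatic dissociation triggers p38 and JNK signalling, so your cells are losing viability and grafting ability before they meet the gel. Scaling up from the present pilot would build that loss into your dose. The main remedy is to suppress both kinases throughout and reduce the digest to about 40 minutes.

1. On the day, supplement buffers with 10 µM SB202190 and 2.5 µM SP600125 from DMSO stocks. Call this 1×.
2. Dissect into HBSS with antibiotics, 0.2% BSA and 0.1× inhibitors.
3. Chop the muscle in collagenase A (2 mg/mL), dispase II (3 mg/mL), DNase I (10 µg/mL), CaCl₂ (0.4 mM), MgCl₂ (5 mM) and 1× inhibitors. Hold it at 37 °C with gentle agitation every 10 minutes.
4. At minute 20, let the tissue sink and draw the suspension off into ice-cold HBSS/BSA at 1×. Digest the remainder in fresh mix for 20 minutes.
5. Combine everything, pass it through a 40 µm strainer and centrifuge at 300 × g for 10 minutes.
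6. Perform a 10-minute red cell lysis at 1×, washing at 0.1×.
7. Label on ice for 45 minutes. Exclude dead, lineage-positive and SCA1-positive events, and collect CD34 and α7-integrin double positives. Maintain 1× from labelling to the collection tube.

Process some muscle with DMSO alone as a reference. The treated sample should show weaker phospho-HSP27 and phospho-c-JUN at the end of digestion, brighter CD34, and more live cells per gram.

The transplant benefit rests on little evidence, so do not assume a conversion factor. Repeat a small dose series in saline and choose a dose that grafts reliably but leaves room for improvement. Multiply it by the number of injections, divide by your new yield per donor, and allow for handling losses. Supply both carriers from the same cell pool.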